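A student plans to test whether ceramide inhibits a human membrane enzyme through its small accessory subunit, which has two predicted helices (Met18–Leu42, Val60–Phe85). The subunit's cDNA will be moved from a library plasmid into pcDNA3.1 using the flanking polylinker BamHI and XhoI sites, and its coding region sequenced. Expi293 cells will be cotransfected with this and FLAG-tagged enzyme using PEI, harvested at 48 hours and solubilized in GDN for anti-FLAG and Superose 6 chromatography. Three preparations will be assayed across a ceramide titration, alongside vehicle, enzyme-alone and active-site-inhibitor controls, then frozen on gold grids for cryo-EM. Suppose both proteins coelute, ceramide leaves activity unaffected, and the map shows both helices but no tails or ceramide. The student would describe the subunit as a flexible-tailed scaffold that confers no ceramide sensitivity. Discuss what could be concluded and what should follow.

Missing density could mean that a tail is mobile, but it could also mean that the tail was never made. Moving a cDNA by flanking restriction sites preserves whatever leader and start context the library clone carried, and assumes that ribosomes will begin at the intended codon. Sequencing the coding region does not test that assumption. For many proteins it is harmless, but this subunit has a second methionine at position 18, exactly where its first helix begins.

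If the first AUG has a weak context, or an upstream reading frame diverts ribosomes past it, translation could start at Met18. The product would lack 17 residues, roughly 2 kDa, yet retain both helices. It could plausibly insert, bind the enzyme, coelute and give precisely the proposed map. If the missing segment binds ceramide or transmits inhibition, the assay would also be negative. Because the FLAG tag is on the enzyme, purification does not select for intact subunit, and three preparations would repeat the same defect. Truncation is unproven, however, and would not explain an invisible C-terminal tail, which may well be mobile.

Other explanations deserve weighing. Simple loss of the subunit is unlikely given coelution and helical density, and the active-site inhibitor shows that the assay can register inhibition. Ceramide may partition poorly into GDN micelles containing the enzyme, which limits any negative result to these assay conditions. The titration partly addresses this, and pursuing delivery would be premature while the identity of the subunit remains uncertain.

The defensible reading is that the subunit, as expressed, associates with the enzyme and confers no detectable sensitivity in GDN. Calling it a flexible-tailed scaffold carries a real risk of describing a truncated protein, although the likelihood is uncertain. The purified subunit's N-terminus should first be established by intact mass spectrometry. If it is substantially truncated, the assay should be repeated with verified full-length subunit expressed from an optimized Kozak start.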